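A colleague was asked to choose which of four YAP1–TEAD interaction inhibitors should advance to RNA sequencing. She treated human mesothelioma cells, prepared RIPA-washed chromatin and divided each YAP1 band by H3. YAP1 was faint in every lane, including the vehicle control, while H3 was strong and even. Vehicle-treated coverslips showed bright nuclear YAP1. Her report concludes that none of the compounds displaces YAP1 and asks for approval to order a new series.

The order should wait, because this assay has not shown that it retains YAP1 even in vehicle-treated cells. RIPA can remove indirectly bound protein, leaving effective and ineffective compounds looking alike. Dividing by H3 cannot correct that loss.

Standard fractionation backed by imaging would be adequate for asking whether the compounds move YAP1 into the cytoplasm. Judging displacement after harsh washing requires trapping the complexes first. I recommend this repeat.

1. Rinse each treated 10 cm dish free of medium. Crosslink for 30 minutes at room temperature with 6 mL PBS containing 1 mM dithiobis(succinimidyl propionate), or DSP, newly diluted from DMSO. Withhold reductants, which cleave it.
2. Stop with 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.
3. Harvest in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 6 M guanidine hydrochloride, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, with protease inhibitors and RNase.
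4. Spin for 10 minutes at 15,000 × g and 4°C. Rinse five times with 400 µL PBS, resuspend in PBS, and repellet for 2 minutes at 10,000 × g.
5. Since insoluble protein need not be on DNA, sonicate briefly in 100 µL guanidine-free lysis buffer and digest with micrococcal nuclease and 2 mM CaCl₂ at 37°C for 30 minutes. Set the enzyme dose by DNA release. Separate at 20,000 × g for 30 minutes.
6. Sonicate both fractions briefly in LDS buffer with DTT, heat at 70°C for 10 minutes, and load equal cell equivalents. Check H3 in the pellets and confirm actin depletion.

Start with vehicle dishes with and without DSP, alongside immunofluorescence, since washout is inconsistent across labs for reasons still unknown. Once that baseline is clear, advance compounds that reproducibly lower nuclease-released YAP1. The method's support is chiefly qualitative, so small differences should not decide the ranking.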